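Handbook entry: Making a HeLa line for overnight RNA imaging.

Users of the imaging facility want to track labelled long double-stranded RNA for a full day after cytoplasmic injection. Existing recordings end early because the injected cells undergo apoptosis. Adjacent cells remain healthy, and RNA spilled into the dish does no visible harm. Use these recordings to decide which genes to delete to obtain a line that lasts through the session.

Nothing recorded here tests the endosomes inside injected cells. Their TRIF signal becomes lethal once PKR halts translation and depletes cFLIP, the brake on caspase 8.

1. Inject PKR, TRIF and double knockouts beside parental cells. Watch from 3 to 24 hours, because endpoints conceal delayed death.
2. Inject after six hours in 20 mM ammonium chloride, since protection with PKR still active implicates endosomes.
3. Apply external RNA with and without PKR activation, because alone it looks misleadingly harmless.
4. Choose the line afterwards. Expect partial protection from deleting TRIF and full protection from deleting both.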